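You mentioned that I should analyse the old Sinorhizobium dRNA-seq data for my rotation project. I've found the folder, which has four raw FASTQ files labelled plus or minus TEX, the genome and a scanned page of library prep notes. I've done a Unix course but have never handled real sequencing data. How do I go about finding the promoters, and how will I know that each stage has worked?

Find transcription start sites first, then look upstream for promoters. TEX degrades processed RNA, so genuine starts are enriched in the plus libraries. Check the notes for adapters and whether the files are replicates or paired reads.

- Run FastQC and trim with Cutadapt, including any added poly(A) tails. Trim even gel-selected libraries, because short inserts can slip through and leftover adapter blocks alignment. Leave 5′ ends intact and keep inserts down to about 16 bases. Adapters should disappear while most reads survive.
- Align with Bowtie2, including all replicons. Expect over 80% to map, counting multimappers. If far fewer do, check unmapped reads for missed adapter.
- Make normalised, strand-specific coverage with READemption. In IGV, look for sharp TEX-enriched edges before genes.
- Call starts with TSSpredator, expecting thousands, and inspect twenty by eye.
- Search the 50 bases upstream with MEME. Motifs near −10 and −35 are your best confirmation.

Take one plus/minus pair through first, saving every command in a script.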